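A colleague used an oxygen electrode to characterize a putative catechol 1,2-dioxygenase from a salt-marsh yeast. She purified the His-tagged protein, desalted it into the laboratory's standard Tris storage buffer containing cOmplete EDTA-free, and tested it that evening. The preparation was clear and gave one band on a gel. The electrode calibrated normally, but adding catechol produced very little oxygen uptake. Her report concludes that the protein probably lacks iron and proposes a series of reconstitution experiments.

The iron diagnosis is premature because the storage buffer contains a protease inhibitor cocktail that can almost silence this kind of enzyme. The label "EDTA-free" does not establish compatibility, and an inhibited enzyme will look inactive by oxygen uptake just as it would by absorbance. Evidence is limited to one yeast enzyme, so she should test her own directly.

She should purify from fresh cells with no cocktail or EDTA at any stage, desalt into 50 mM Tris-HCl, pH 7.5, and hold the protein at 4°C. Freezing could itself destroy activity. Exchanging the old sample's buffer is insufficient, as the inhibition may not reverse.

She should then expose one aliquot to cocktail at the previous concentration and duration, leaving another untreated. Both should be measured with about 0.5 mM catechol at 20-25°C, with a known-active control and correction for enzyme-free oxygen drift. Restored uptake that collapses with cocktail implicates the buffer, and product absorbance at 260 nm can confirm the reaction. Reconstitution is warranted for consideration if the untreated protein stays inactive.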